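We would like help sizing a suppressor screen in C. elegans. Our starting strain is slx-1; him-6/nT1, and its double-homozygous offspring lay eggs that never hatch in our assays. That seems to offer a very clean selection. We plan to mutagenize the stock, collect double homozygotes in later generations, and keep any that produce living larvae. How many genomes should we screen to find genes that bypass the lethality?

Most people would start by calculating genome coverage, but that assumes every survivor signals suppression. Your zero may depend on the nT1 parents, even though the homozygotes lack the balancer. Derived through hT2, this genotype hatches roughly a sixth of its eggs without mutagenesis.

Build slx-1/hT2; him-6 first, and measure hatching from first-generation homozygotes. Because direct comparisons of the balancers are scarce, also try propagating unmutagenized doubles and genotype the survivors. If the line persists, survival alone cannot identify suppressors. Design the screen around hatching reproducibly above that baseline.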